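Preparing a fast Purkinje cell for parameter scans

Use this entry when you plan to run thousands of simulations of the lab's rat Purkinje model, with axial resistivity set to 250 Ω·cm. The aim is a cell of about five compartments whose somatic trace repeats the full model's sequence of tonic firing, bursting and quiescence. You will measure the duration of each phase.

Most people start by merging the tree into three cylinders and adding dendritic load. Merging shortens the dendrites and eliminates tonic firing, and even with added load that route takes about 40 compartments. Steps 2, 4 and 5 are what make five enough.

1. Retain the soma and form three consecutive dendritic cylinders. For each group of branches, use radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, so that their combined cross-section for axial current is kept.

2. Connect the chain to the soma through one coupling compartment, 400 µm in length and 3 µm in diameter, to put length back. Copy in the active and passive dendritic properties. Assign smooth-dendrite capacitance to the coupler and the first cylinder, and spiny-dendrite capacitance to the remaining two.

3. Calculate C as original dendritic area divided by reduced area, coupler included. Scale up dendritic capacitance, calcium shell depth, and all dendritic channel, pump and exchanger densities by C to compensate for missing membrane. Repeat after every change of dimensions.

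4. Adjust coupler length until every phase of the full model appears. Extend it if the tonic phase is absent. Try shorter and longer values if bursts are absent, because either extreme can remove bursting in neocortical pyramidal models. Retune if you change resistivity, since the suitable length depends on it.

5. Refit extracellular potassium accumulation against the full model's tonic duration, with the original rate coefficient divided by C as a first guess. The recovery relies on this fit together with the coupler.

6. Block the sodium-potassium pump in both models and confirm similar responses, which tests behavior you did not fit. Compare synaptic responses before any network use, as the geometry is not anatomical.

Expect a qualitative match at about 50 times the speed, and use this version for the scans.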